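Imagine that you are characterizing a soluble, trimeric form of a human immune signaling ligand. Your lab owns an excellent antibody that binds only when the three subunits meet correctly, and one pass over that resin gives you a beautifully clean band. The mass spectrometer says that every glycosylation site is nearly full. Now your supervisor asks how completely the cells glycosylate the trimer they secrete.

Before you answer, ask which molecules reached the instrument. Your antibody chose them, and those it left behind may lack glycans anywhere. Even far from the epitope, occupancy can read around 20 percentage points too high, or more. So tag the protein, capture it by the tag, and collect the trimer peak by size exclusion, because tags catch monomers and dimers too. At each site, divide glycosylated signal by glycosylated plus unglycosylated signal. Give your supervisor that number. We have little evidence on how widely the bias occurs, so check yours by purifying the same harvests both ways.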